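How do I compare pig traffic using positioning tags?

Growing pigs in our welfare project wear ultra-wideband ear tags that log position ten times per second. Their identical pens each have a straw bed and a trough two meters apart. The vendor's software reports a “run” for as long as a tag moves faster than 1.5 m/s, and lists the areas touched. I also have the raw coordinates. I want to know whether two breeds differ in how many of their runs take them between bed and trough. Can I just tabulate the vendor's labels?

Go back to the coordinates first. A pig can walk off the straw, gallop briefly and slow to a walk before reaching the trough. The software keeps only the gallop, so that trip may be listed under one area or none. A breed that brakes earlier could appear to visit different places while following the same route.

For each run, pull the positions from one second before its start to one second after its end. Classify that path as bed, trough, both or neither. Compare breeds using the original labels and again using the new ones, allowing for repeated runs by each pig and for shared pens. Report the first as where pigs move fast and the second as where those movements take them. Keep the original boundaries for speed and duration.

The one-second margin is a starting guess for pigs. Plot speed around the runs to see when it settles, then try halving and doubling your margin. Longer paths touch more areas anyway, so also score equally long periods without runs, matched for pig, time of day and starting area.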